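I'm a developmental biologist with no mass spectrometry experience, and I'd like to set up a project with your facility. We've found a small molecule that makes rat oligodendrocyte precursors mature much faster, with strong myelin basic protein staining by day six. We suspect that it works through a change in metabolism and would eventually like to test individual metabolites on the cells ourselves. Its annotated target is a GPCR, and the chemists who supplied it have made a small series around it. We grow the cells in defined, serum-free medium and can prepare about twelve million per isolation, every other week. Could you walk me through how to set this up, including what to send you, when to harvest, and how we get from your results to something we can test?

I'd start with one pilot isolation, then compare vehicle, your compound and its closest inactive analog at 24 and 72 hours. Early harvests matter because by day six you'd mostly be measuring the consequences of maturation. Ask the chemists for that analog now, ideally one that still reaches the target, and confirm that it doesn't speed maturation. It lets us set aside drug responses unrelated to your phenotype. Also try an unrelated ligand for the same GPCR in your staining assay, since the annotated target may not be responsible.

For the pilot, send vehicle and treated samples of 0.5, 1 and 2 million cells so we can find the minimum input. At one million per sample, the main design takes six million per isolation, leaving enough for sterol samples and staining. Repeat it over five or six isolations, each counting as one replicate, with every condition represented and feeding times matched. I'd include a separate sterol assay because many compounds that promote oligodendrocyte maturation inhibit cholesterol synthesis enzymes such as CYP51 or EBP, which routine profiling would miss.

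To harvest, save and freeze 200 microliters of spun medium, rinse the cells quickly with cold saline, and scrape into 80% LC-MS grade methanol chilled on dry ice, about 1 mL per well. Don't trypsinize. Store at minus 80 and send on dry ice, with cell counts from parallel wells, medium incubated without cells, extracts of empty coated wells, the medium recipe and a little of each compound. We'll settle the sterol extraction with you before the pilot.

We'd run the samples together and shortlist metabolites that change early, across isolations, and only with the active compound, whether they rise or fall. A fall often means consumption or reduced synthesis, but could mean that the cells are exporting a signal. We'd therefore look for each candidate in the raw medium data, where automatic processing can miss weak peaks, and promote any that rise there.

After we confirm identities against standards, buy about ten, covering both directions, and test them from roughly 0.1 micromolar to 1 millimolar, as solubility allows. Score the percentage of MBP-positive cells and total cell number, both alone and with a suboptimal drug dose to reveal enhancers. For metabolites that fall, also test whether adding them back blocks the drug. A negative may just mean poor uptake, so try a permeable form or inhibit the relevant enzyme before dropping it.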